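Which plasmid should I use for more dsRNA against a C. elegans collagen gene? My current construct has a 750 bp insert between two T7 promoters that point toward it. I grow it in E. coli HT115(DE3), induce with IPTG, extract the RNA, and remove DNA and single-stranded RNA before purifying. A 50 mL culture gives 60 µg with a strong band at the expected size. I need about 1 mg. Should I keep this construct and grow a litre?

Keep the construct and grow the litre. Inward-facing promoters are a poor choice for one-tube transcription with purified T7 polymerase, where they give severalfold less dsRNA than outward-facing promoters with a target copy each. Your RNA is made inside E. coli, however, and that penalty does not carry over.

For targets of about 400 bp and longer, the inward-facing layout tends to do somewhat better in cells, by up to about twofold. Outward-facing promoters become attractive there only for very short targets, around 120 bp. Those boundaries rest on few targets, but at 750 bp you have no reason to reclone.

Your pilot corresponds to 1.2 mg per litre. Multiply that by the full-length fraction on a native gel, and grow extra if the result is close to or below 1 mg. Keep aeration, induction density and harvest time similar, and scale the extraction to the cell mass. Measure the final purified material, using µg = A260 × 46.5 × dilution factor × volume in mL, since leftover host RNA would inflate an earlier reading.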